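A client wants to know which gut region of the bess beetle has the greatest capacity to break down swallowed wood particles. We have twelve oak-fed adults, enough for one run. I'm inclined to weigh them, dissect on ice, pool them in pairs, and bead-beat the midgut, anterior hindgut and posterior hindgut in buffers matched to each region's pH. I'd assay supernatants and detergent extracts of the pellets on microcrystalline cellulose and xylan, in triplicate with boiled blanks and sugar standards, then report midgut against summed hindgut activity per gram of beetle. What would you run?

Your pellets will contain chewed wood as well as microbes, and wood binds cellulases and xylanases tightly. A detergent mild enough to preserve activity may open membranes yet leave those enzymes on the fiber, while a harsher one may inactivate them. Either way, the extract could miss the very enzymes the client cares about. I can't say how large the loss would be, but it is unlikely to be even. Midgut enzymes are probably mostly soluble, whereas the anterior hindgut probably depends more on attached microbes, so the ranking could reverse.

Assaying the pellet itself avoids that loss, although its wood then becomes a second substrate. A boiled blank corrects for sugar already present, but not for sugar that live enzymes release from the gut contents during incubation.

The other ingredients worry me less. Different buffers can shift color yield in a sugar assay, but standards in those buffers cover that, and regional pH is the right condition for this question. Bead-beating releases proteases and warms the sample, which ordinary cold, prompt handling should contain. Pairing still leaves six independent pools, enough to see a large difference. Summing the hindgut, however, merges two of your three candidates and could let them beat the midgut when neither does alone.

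Recovering everything in the tube only helps if everything in it belongs in the answer. Which of these enzymes can reach a swallowed particle in life? Wood stays in the lumen, enclosed in the midgut by the peritrophic membrane. Enzymes in or on the wall may handle only soluble fragments, yet homogenizing lets them contribute to the reading. If their share differs between regions, whole segments could give the wrong winner. I can't tell that share beforehand, and with one run you cannot unmix the samples later.

I would therefore open each segment in cold regional buffer, peritrophic membrane included, and gently rinse all fluid and wood into one tube, putting the wall in another before bead-beating. Assay each supernatant and resuspended pellet, with live no-substrate aliquots beside the boiled blanks. Rank the regions within pools by soluble plus particle-bound activity of the contents per gram of beetle. Show both hindgut parts as well as their sum, and report wall activity separately.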